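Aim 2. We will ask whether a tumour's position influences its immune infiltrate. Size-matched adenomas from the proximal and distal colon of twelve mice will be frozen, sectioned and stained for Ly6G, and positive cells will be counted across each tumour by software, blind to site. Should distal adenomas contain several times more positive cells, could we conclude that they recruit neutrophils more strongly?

Reviewer's comment. Cell identity here rests on one antigen, whose reputation was earned in blood and spleen. A different tissue contains lineages against which it was never tested, and any that carry it get added to the total. Dendritic cell counts suffer from this in mouse colon, where unusual macrophages satisfy the standard marker rule and swell the numbers.

In your design the extra lineage could be the tumour itself, which is epithelial. Worse, its contribution may vary with the very thing you are comparing. You could obtain the proposed result with equal recruitment at both sites.

Normal absorptive cells of the mouse distal colon express Ly6G strongly, with no inflammation needed, whereas proximal epithelium has little or none. I don't know whether adenomas retain that pattern, but until you check, the conclusion would not follow. Please pilot Ly6G alongside EpCAM, neutrophil elastase and DAPI on tumours and normal tissue from both sites. Sheets of cells positive for both Ly6G and EpCAM would bear out my suspicion. For the comparison itself, exclude EpCAM-positive cells and count elastase-positive ones, confirming lobed or ring-shaped nuclei in a subset. Score cells lodged within glands manually, and claim a distal excess only if it persists in that count.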